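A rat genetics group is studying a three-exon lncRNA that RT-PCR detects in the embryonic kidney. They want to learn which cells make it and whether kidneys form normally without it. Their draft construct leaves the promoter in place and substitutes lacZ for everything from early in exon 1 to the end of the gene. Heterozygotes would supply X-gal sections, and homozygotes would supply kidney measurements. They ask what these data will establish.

Build two alleles, keeping the full deletion for phenotyping and replacing from exon 2 onward for staining. The reason follows from how each observation arises.

A knockout phenotype requires only that something functional be lost. Blue color requires that the edited locus still be transcribed in the right cells, that its transcript be processed, and that lacZ be translated. Keeping the promoter and supplying a start codon and Kozak consensus meets only some of those needs. Exon 1 and the first intron may hold regulatory or splicing elements, so deleting them could secure the null while silencing the reporter. Keeping them, conversely, could leave functional RNA, which is why you compare the two alleles' phenotypes.

Such failure is directly documented only at mouse Hotair, and its mechanism is untested, so the rat draft is simply unvalidated. Check each allele by staining about five heterozygotes with wild-type littermates and proven lacZ tissue, then comparing with wild-type in situ hybridization. Blank heterozygotes, despite a working control and detectable RNA, implicate the allele.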